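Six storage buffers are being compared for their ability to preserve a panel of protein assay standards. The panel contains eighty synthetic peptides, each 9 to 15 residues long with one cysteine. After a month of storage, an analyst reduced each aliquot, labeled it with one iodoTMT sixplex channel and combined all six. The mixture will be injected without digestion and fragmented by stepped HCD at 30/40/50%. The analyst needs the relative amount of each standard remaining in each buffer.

Start from the signal. The reporter intensity in channel i is approximately I(i) = k × f × n(i), where n(i) is the labeled amount, f is the fraction of tags releasing a reporter, and k is the instrument response. All channels fragment together, so k and f cancel, giving I(i)/I(j) = n(i)/n(j). This works provided f is large enough to lift every reporter above the noise.

With intact proteins, f is small at sequencing energies. Most identifications then lack channels even though the surviving ratios are sound, and it pays to pair 25% CID with a dedicated 80% HCD scan.

These standards are only 9 to 15 residues long. Although undigested, they are ordinary peptides, and normal stepped energies release their reporters well. The condition on f is met, so the planned single scan is appropriate.

The analyst should run it, match the spectra to the known standards, apply the reagent lot's impurity corrections and sum each standard's reporters by channel. Dividing by the reference buffer's channel gives the relative amount remaining.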